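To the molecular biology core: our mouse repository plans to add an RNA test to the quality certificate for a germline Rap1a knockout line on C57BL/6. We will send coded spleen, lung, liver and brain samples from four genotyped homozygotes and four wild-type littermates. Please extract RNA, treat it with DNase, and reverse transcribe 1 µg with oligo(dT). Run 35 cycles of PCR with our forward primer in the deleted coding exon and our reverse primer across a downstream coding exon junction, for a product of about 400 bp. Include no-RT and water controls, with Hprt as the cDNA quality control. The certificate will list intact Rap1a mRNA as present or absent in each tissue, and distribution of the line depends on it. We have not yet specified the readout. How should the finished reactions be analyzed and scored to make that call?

A forward primer inside the deleted exon means that a shortened transcript from the knockout allele should not amplify. A gel therefore looks sufficient at first, with a 400 bp band in wild types and none in homozygotes. My hesitation is whether a band of that size has to come from the Rap1a locus.

The junction primer and DNase make the ordinary genomic gene an unlikely source. The no-RT reactions should reveal residual DNA, the water controls should reveal contaminated reagents, and Hprt should catch failed cDNA.

However, a primer spanning an exon junction also fits a retrocopy, a spliced message that has been reinserted elsewhere in the genome. Such copies are common in mice, and I think Rap1a relatives of this kind are a real risk. One would survive the knockout and could retain both primer sites at the same spacing. If transcribed and polyadenylated, its RNA would survive DNase, be copied by oligo(dT), and give a convincing band with a clean no-RT control. The related Rap1b message is another possible template, since 35 cycles can bring up even inefficient priming.

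I can't tell from the outline whether either will amplify in these tissues. If one does, scoring by size could wrongly block distribution of a sound line. A melting curve might not resolve such similar products either, whereas their sequences should differ at identifiable positions.

I would run a gel and then sequence every product near 400 bp, from all coded samples. Beforehand, I would align the expected amplicon against the C57BL/6 genome to confirm that it contains bases distinguishing Rap1a from its relatives. I would use amplicon deep sequencing, because a Sanger trace could hide a little authentic message beneath a more abundant copy.

With valid controls, I would score a tissue as present only when reads carry the distinguishing Rap1a bases together, above a preset background threshold. I would score it as absent at the assay's sensitivity when there is no product or only related sequences, provided the same tissue from wild types scores present. Anything unresolved would be repeated before certification.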